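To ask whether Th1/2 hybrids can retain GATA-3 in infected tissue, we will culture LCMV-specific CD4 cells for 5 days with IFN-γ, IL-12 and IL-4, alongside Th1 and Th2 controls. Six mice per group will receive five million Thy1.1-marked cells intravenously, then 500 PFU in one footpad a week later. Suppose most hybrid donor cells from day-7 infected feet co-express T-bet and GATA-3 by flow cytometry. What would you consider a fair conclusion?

I start with the cultured cells, where day-5 staining should establish that individual cells co-express both factors. After transfer, some will die and many will stay in lymphoid organs. Others will meet antigen, divide and enter the foot, where digestion recovers only a fraction. Could that leave me with an unusually stable subset? It could, and that would matter if I wanted the percentage of all transferred cells that remain hybrid. But the question is whether hybrids can keep GATA-3 in infected tissue, and selective migration cannot create that phenotype.

Next I follow the signal. Thy1.1 excludes host cells, and two weeks in vivo, with antigen-driven division, should remove GATA-3 protein left over from culture. Th1 cells can express a little GATA-3, so I would judge positivity against Th1 donors recovered from infected feet and stained alongside. Digestion and fixation are much likelier to weaken staining than to raise it selectively in hybrids.

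With staining above that baseline, I would conclude that Th1/2 hybrids can maintain GATA-3 alongside T-bet in tissue during a strongly Th1-polarising infection, and that most donor cells recovered there on day 7 do so. I would leave stability at other sites and Th2 cytokine production as separate questions.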